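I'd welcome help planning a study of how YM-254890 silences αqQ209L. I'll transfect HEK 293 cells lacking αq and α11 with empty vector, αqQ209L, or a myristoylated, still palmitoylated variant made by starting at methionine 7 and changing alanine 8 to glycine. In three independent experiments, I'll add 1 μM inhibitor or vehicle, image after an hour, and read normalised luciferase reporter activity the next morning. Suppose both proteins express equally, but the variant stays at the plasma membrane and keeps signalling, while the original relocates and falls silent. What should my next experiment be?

My first thought is that the variant might simply fail to bind the inhibitor, which would explain both its unchanged location and its continued signalling. But YM-254890 binds in the cleft between the GTPase and helical domains, around the interdomain linkers, well away from the extreme N terminus. Removing six residues and adding myristate leaves those contacts intact. An indirect effect would have to weaken binding enormously to defeat 1 μM of a drug that normally acts at nanomolar concentrations, so I think this is unlikely.

What I take more seriously is that one construct changes the sequence, the lipid and the membrane affinity together. Retention is the simplest explanation, since myristate is permanent while palmitate turns over, but these results would not separate anchoring from some other effect of that particular N terminus.

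I would therefore next hold αqQ209L at the plasma membrane by a different means, such as fusing the Lyn targeting sequence to the full-length protein. I would compare it with a matched fusion whose added lipidation sites are mutated, plus your two existing constructs, using the same imaging, immunoblots and reporter across an inhibitor dose range. Alongside, I would check drug engagement by asking whether treatment increases Gβγ association or reduces RGS2 binding in pull-downs.

I expect the independently tethered protein to stay put and resist inhibition, while its anchor-defective control relocates and falls silent. With evidence of engagement, that would strongly support relocation being necessary for silencing. If the new protein stays at the membrane yet is silenced, the resistance is specific to your original modification.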